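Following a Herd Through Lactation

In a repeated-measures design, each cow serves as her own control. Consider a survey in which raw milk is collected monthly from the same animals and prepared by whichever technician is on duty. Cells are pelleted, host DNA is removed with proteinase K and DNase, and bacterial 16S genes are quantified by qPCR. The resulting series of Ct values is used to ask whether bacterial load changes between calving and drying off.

Require every technician to add EDTA before the first centrifugation: 3 mL of 0.5 M stock (pH 8.0) and 2 mL TE per 45 mL milk. This keeps casein from clotting in the pellet. Brief EDTA treatment afterward, however adequate the calculated dose, leaves roughly a quarter to a third as much signal, a delay approaching two cycles. A change of order between months can therefore masquerade as a change in the cow. Because the size of this effect is not widely confirmed, measure it beforehand on replicate portions of a single milk.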